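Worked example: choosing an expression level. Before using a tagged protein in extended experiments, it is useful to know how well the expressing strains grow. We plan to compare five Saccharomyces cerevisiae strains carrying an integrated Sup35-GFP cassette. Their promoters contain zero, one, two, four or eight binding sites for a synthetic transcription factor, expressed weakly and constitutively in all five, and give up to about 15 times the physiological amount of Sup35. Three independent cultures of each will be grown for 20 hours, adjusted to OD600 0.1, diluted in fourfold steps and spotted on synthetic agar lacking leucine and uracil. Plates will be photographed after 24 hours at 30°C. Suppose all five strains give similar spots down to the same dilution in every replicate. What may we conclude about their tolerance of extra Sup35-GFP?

A spot series carries two kinds of information. The last dilution showing growth mainly reflects how many cells can form colonies, while the density of the spots reflects how quickly they grow. One concern is that slower strains could catch up once the faster ones saturate. At 24 hours on synthetic agar, however, the dilute spots should still be growing. Over roughly twelve doublings, a 15 to 20% reduction in growth rate would leave about fourfold fewer cells, equivalent to a whole dilution step. A substantial defect should therefore show, although a cost of a few percent could be missed.

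A second consideration is prion state. Excess Sup35 can be toxic in [PSI+] cells, where aggregates sequester translation termination factors, and is much better tolerated in [psi−] cells. Overexpression can also induce [PSI+] when [PIN+] is present. A small, sick subpopulation would barely alter a spot, but toxicity affecting most cells would. Because expression is constitutive, it has had the 20-hour culture as well as the time on the plate to take effect. Prion state thus limits extension to other hosts without undermining this comparison.

The supported conclusion is that these strains tolerate Sup35-GFP at up to about 15 times the physiological Sup35 level, with no detectable loss of growth or plating ability relative to the zero-site strain on this medium at 30°C. Growth gives no reason to reject any of the five promoters, so the level can be chosen to suit the experiment. This does not establish that the protein is soluble or entirely free of fitness cost.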